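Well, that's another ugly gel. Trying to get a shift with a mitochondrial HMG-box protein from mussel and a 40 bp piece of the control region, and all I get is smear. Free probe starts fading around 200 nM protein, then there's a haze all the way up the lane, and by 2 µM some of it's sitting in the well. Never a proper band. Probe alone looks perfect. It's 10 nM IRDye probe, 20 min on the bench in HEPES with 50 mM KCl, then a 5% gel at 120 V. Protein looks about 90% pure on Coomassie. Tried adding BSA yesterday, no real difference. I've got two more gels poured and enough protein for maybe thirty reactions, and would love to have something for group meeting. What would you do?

My best bet is that the protein binds, but the complexes fall apart during the run. Mitochondrial HMG-box proteins often bind with little sequence preference, so you probably also have a mixture with different numbers of proteins per probe, then aggregation at 2 µM. With a clean probe lane and material moving upward, I'd work on the gel conditions first.

Run the first gel in the cold room with chilled 0.25 to 0.5× TBE, pre-run for 30 minutes, at about 80 V. Add 5% glycerol to the reactions, skip the loading dye, and run only long enough to separate bound from free. Try 0, 100, 200, 400 and 800 nM protein, then 400 nM with about 1, 5 and 25 ng/µL poly(dI-dC). Keep the competitor low, since it may strip this kind of protein off entirely. Spin the protein stock hard for ten minutes beforehand to remove aggregates. That uses only seven protein reactions.

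If the cold run sharpens things, dissociation was the problem. If competitor turns the haze into a band, it was extra proteins piling on. If material stays in the well, try 100 to 150 mM KCl and 0.05% NP-40. Use the second gel for a full titration in the best condition.

If it still smears, use that second gel to try 0.05% glutaraldehyde for five to ten minutes, quenched with Tris before loading. Your HEPES buffer suits this, though crosslinked samples won't give a valid affinity. For later gels, try 6 to 8% acrylamide and a 25 to 30 bp probe, which leaves room for fewer proteins. Fluorescence anisotropy with a fluorescein-labelled probe avoids the gel altogether.

For group meeting, you can already plot the loss of free probe against protein concentration and report an apparent half-binding point. That is reasonable preliminary evidence of DNA binding, although claiming a preference for the control region will need a comparison with scrambled DNA.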